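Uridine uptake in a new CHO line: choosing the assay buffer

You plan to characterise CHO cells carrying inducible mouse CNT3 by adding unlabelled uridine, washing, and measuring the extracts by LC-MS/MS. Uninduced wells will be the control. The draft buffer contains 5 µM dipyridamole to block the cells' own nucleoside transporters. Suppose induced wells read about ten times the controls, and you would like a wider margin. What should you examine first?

Each reading combines uridine brought in by CNT3, uridine moved in or out by equilibrative transporters, and the cells' own supply. An inhibitor therefore need not lower the control. In 293 cells with inducible human CNT3, 5 µM dipyridamole roughly doubles the induced uridine signal but nearly quadruples the uninduced one, halving the ratio. Checking only induced wells makes that loss look like a gain.

The effect isn't established for mouse CNT3 in CHO cells, so examine your buffer directly.

1. Run replicate induced and uninduced wells side by side, with and without dipyridamole.
2. For each induction state, divide the signal with inhibitor by the signal without it.
3. Compare the two factors. You are affected if the uninduced factor is larger, beyond replicate scatter.

Include a pair with 50 nM nitrobenzylthioinosine (NBMPR), added with the uridine, as a candidate replacement. This selective ENT1 blocker gives a wide ratio in the 293 system, and no inhibitor does nearly as well. If dipyridamole narrows your ratio, replace it with whichever alternative separates your CHO wells better.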